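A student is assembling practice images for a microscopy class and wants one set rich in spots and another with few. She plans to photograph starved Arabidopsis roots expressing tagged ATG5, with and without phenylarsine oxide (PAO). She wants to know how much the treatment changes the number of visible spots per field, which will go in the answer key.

**1. How does a countable spot arise, and when can counting mislead?**

A spot appears where tagged protein is concentrated enough to stand out from the background. Counts can mislead when their decline is taken to mean that the protein never reached a membrane. With PAO, ATG5 in starved Arabidopsis roots appears diffuse despite accumulating in the crude membrane pellet. A claim about recruitment would therefore call for fractionation of matched roots and a separate ATG8 lipidation assay.

**2. Does the student need those measurements?**

She does not. Her answer key concerns the number of visible spots, which the images supply directly. However much ATG5 might sediment from an extract, the number of spots in each photograph stays the same.

**3. How should she proceed?**

She should image the same root zone at the same time after treatment, holding field size, microscope settings and detection threshold constant. She should then average the fields within each seedling, compare the two groups and put the difference in visible spots into the key.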